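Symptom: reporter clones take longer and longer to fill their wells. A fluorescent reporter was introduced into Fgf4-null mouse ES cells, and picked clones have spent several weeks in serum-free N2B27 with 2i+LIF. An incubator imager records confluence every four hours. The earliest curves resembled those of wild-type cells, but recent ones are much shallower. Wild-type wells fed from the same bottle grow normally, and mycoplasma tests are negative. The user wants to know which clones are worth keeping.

A quick verdict of reporter toxicity or defective clones could discard good lines, and replacements raised the same way might slow down too.

Likely cause: Fgf4-null cells can lose much of their proliferation rate when kept for long periods in 2i+LIF without serum. This is easily overlooked because the medium already inhibits MEK downstream of FGF4. Neither good early curves nor healthy wild-type wells exclude it.

Remedy:

1. Move the mutant stocks to fibronectin and 2i+LIF supplemented with 10% fetal bovine serum. Leave PD0325901 at 1 µM, CHIR99021 at 3 µM and LIF at 10 ng/ml. Thaw early vials into this medium if you have them, and use it from the start for future clones.

2. Before rejecting anything, divide several independent clones into sister wells with and without serum, all on fibronectin. Include the null line without the reporter.

3. Follow them over multiple passages and count cells, because serum and coating can alter spreading and hence confluence. Calculate F as cells recovered over cells plated, and plot accumulated doublings, adding log2(F) each time.

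4. Compare the sisters. Better growth in serum across clones points to the medium. A clone that still lags well behind the other mutants deserves its own investigation.

5. Reset each split to 1:F or denser. Even sound mutants in serum may not match wild-type speed.

6. Change assay wells to serum-free medium at least a day before reading the reporter, so that serum factors do not mask the cells' own signalling.

If serum is prohibited in the working culture, allow for much smaller harvests, split gently and wait longer between passages. Freeze early, keep the serum-free stretch short and hold a separate reserve in serum.

This advice comes from one laboratory's experience with one parental background, and the cause is unexplained. Your sister wells are the test of whether it applies.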